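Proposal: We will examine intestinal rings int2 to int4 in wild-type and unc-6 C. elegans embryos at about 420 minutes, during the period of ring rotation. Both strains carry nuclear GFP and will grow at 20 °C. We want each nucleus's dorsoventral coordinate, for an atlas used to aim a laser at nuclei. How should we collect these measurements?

Review: I paused over position measurements in a mutant with disturbed movement, since a landmark can reach its usual place while the larger process fails. Gut nuclei can lie dorsal and ventral inside cells that remain left and right, so using them to score rotation conceals much of the unc-6 defect.

That error requires the landmark to stand in for something else. Here the nuclear coordinate is itself the outcome, and a dorsal nucleus is a dorsal laser target whether or not its cell has turned.

Use the existing GFP strains. Collect calibrated stacks of stage-matched embryos, orient them to the body axes, and report nuclear centres separately for each genotype.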